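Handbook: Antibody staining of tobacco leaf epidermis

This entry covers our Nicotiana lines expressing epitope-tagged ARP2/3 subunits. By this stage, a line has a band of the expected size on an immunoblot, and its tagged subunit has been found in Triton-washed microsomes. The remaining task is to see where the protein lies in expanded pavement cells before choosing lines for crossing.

Anchoring the complex matters most. Even ARP2/3 that withstands 1% Triton in microsomes can be lost after aldehydes alone, and saponin is no proven safeguard.

1. Prepare PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) with 0.05% Triton. Avoid Tris, glycine and thiols, which consume the crosslinker.
2. **Soak leaf pieces for 20 minutes at room temperature in this buffer with freshly diluted 400 µM MBS.** This links amines to thiols, securing the protein.
3. Fix for one hour in the buffer with **200 µM MBS**, 2% formaldehyde and 0.5% glutaraldehyde, so that anchoring continues.
4. Wash twice for 10 minutes, freeze between slides in liquid nitrogen, and shatter to open the walls.
5. Permeabilize for one hour in PBS with 0.1% Triton, which is now tolerated.
6. Quench aldehydes with two five-minute washes in PBS containing 0.05% Triton and 50 mM glycine.
7. Apply tag and actin antibodies overnight at 4°C. Actin reveals which cells opened.

Evidence is slim, so pilot each line with and without MBS, including untagged tobacco.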